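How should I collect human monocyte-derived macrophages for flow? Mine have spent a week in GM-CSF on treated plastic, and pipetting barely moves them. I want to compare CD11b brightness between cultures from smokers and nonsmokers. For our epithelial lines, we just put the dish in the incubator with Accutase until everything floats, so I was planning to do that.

Incubating until everything floats risks dimming the very marker you want to quantify. On firmly attached mouse GM-CSF macrophages, warm Accutase reduces CD11b staining, probably by proteolysis. Your stickiest cultures would also get the longest exposure, and even equal exposure would not ensure equal losses across donors.

Let a scraper finish the job. Rinse with PBS lacking calcium and magnesium, cover the cells with room-temperature Accutase, and leave them on the bench for ten minutes. Stop on time, however many remain stuck. Move the loose cells into cold medium with 10% serum, gently scrape the others into cold PBS, and combine them. Wash and stain, including a viability dye.

That timing rests on limited mouse evidence, so test it with your cells and antibody. For donors from each group, scrape a sister dish after 15 minutes of EDTA on ice. Divide the Accutase intensity by the EDTA intensity using equivalent live gates. If the result is below one by more than your replicates vary, cut the time or switch to EDTA. Check survival and subset proportions too, since the enzyme-free harvest can kill cells selectively.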